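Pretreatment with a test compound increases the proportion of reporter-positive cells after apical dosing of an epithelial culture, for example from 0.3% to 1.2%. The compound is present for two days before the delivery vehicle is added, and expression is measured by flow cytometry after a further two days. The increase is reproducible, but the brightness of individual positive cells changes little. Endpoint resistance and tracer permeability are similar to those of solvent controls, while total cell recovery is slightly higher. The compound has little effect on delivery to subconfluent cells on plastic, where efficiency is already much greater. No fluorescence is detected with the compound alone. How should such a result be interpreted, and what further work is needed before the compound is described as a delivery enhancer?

The result shows that more cells become reporter-positive, but the likeliest explanation is that pretreatment enlarges a small, already permissive population. Two days is long enough to promote division or reduce differentiation, which would fit the higher recovery and the weak effect on plastic. Such cells may include unpolarised ones lying on top of a sealed sheet, which barrier tests miss. Unchanged brightness is compatible with this, although it would also be expected if each positive arose from one rare delivery event.

Transient junction opening is the next possibility, since endpoint measurements miss the state at dosing. The compound might also retain positives that would otherwise be extruded and lost. A direct effect on apical uptake or endosomal escape remains plausible, as delivery on plastic may be near its ceiling.

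The most informative experiment is to pulse with EdU just before dosing, then image intact cultures for reporter, EdU, ZO-1 and a differentiation marker, using confocal side views to count integrated and overlying cells separately. Positives concentrated in cycling, piled-up or edge cells suggest altered culture state, although undosed inserts, earlier time points and apical washes are needed to tell pre-existing overlying cells from extruded ones. Resistance and permeability should be measured at dosing, and absolute positive counts reported.

The two-day pretreatment should also be compared with exposure only during dosing and only after vehicle removal, the latter testing for effects on expression, retention or expansion of positive cells. Labelled cargo can assess uptake, and a lower dose on plastic tests the ceiling.

The term delivery enhancer is justified if functional delivery rises in mature, polarised cells across independent cultures. Until then, the compound is best described as increasing the reporter-positive fraction.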